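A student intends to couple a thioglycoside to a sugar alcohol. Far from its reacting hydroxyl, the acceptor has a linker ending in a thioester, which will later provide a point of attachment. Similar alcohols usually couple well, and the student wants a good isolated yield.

**What could go wrong if promoter is added last?**

Almost no product may form, probably because the promoter also attacks the thioester, however remote it is.

**What should the student do instead?**

Spend the promoter on the donor first. Use AgOTf (3 equivalents) and p-toluenesulfenyl chloride (1.0, never more) at −78 °C. Once TLC shows no donor, add acceptor (0.9) and warm to −20 °C. About 70% is attainable.

**Is success assured?**

No. Support comes from few substrates, so run a pilot and confirm the product's mass and intact thioester.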